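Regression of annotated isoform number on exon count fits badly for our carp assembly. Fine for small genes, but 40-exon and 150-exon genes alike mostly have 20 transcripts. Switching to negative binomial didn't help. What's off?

My best bet is a cap of 20 transcripts per gene somewhere in the annotation pipeline or your export. Biology wouldn't put 40-exon and 150-exon genes on the same round number, and a negative binomial allows extra variance but has no ceiling.

Tabulate transcripts per gene directly from the original GFF or GTF. A spike at exactly 20, with little or nothing above it, all but confirms a cap. Then work out where it came in:

1. If the original file has the spike, the annotation pipeline probably limited isoforms per locus. Check the header, methods and configuration for a maximum transcripts setting, including any assembly or merging steps. Raise it and rerun that step, or ask the provider for the unfiltered models.

2. If the original goes well beyond 20, the loss happened downstream, in a query limit or a script keeping the top models. Follow one large gene through each intermediate file, then rebuild the table by counting unique transcript IDs per gene.

3. If counts scatter on both sides of 20, you have a soft plateau, probably because limited transcript evidence resolves only so many isoforms of long genes. Use a spline on log exon count, with expression as a covariate.

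If the cap is real and you can't reannotate, treat 20 as "20 or more" and fit a right-censored negative binomial, for example with cens() in brms. Censoring is the right choice over truncation because those genes are still in your data. A simpler fallback is logistic regression on whether a gene reaches 20. Avoid dropping the capped genes, which would bias the slope.

For actual counts in the large genes, reassemble RNA-seq with StringTie, ideally including long reads. If NCBI or Ensembl has an independent carp annotation, looking up titin or a ryanodine receptor there is a quick cross-check.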